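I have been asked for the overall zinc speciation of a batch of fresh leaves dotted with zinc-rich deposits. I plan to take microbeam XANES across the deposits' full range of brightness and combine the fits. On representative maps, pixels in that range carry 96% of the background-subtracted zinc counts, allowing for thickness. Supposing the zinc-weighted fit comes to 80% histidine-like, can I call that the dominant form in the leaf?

The figure that matters is the 96% of the zinc lying in the range I will sample. Point spectra can mislead about a whole leaf when much of the metal sits outside their coverage, for instance in large areas too faint to give clean spectra. Agreement among the points would then tell me little about the remainder. Here there is hardly any remainder.

I can put limits on it. The sampled share is w = 0.96, and I am supposing a histidine-like fraction of f = 0.80 within it. If none of the remaining zinc is histidine-like, the leaf's fraction is w × f, or about 0.77. If all of it is, the fraction is w × f + 1 − w, or about 0.81. The dominant form is the same at both ends, so I don't need a separate bulk measurement to identify it.

I'll calibrate on zinc foil, compare repeat scans for damage and use common standards, as always. Then I'll report the combined microbeam fit as the leaf's speciation.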